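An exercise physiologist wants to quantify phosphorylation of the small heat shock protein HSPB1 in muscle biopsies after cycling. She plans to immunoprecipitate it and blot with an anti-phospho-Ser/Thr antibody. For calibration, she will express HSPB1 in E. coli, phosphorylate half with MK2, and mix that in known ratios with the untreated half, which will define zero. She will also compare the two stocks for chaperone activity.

**1. The zero standard comes straight from bacteria. Why does that matter?**

Proteins without kinase domains can emerge already phosphorylated. The ligase SINA2 does, and its phosphate supports its activity. Should HSPB1 carry any, she would underestimate phosphorylation in the biopsies.

**2. How should she check?**

She should compare equal amounts of untreated, mock-treated, lambda phosphatase-treated and rephosphorylated HSPB1 by phospho-blot, total-protein blot and chaperone assay, removing the phosphatase before adding MK2.

**3. Which stock should define zero?**

If phosphatase reduces signal or activity against the mock, she should use the dephosphorylated stock.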